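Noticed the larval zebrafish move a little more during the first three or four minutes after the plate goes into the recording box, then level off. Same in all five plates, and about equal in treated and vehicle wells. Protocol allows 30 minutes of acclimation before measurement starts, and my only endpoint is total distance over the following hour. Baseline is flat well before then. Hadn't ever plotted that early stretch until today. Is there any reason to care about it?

No, that looks like normal settling. Larvae commonly respond to being carried and to the change in light and temperature on entering the box, and your acclimation period is there to let that pass.

Yours settle within four minutes, leaving about 26 minutes to spare, and none of that early movement enters your endpoint. It's also consistent across plates and similar in treated and vehicle wells, so nothing suggests it is biasing the comparison. Keep the 30 minutes and analyze the hour as planned.

Save the plot, though. It's handy evidence if a reviewer ever asks whether your acclimation was long enough.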